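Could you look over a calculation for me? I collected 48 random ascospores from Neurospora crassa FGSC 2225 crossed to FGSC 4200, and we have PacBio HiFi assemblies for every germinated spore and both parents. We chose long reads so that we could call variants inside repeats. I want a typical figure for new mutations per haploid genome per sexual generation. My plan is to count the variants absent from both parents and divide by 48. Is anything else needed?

Yes, split the calls by parental origin first, or your figure will be about half the proficient rate. FGSC 2225, Mauriceville, is largely deficient in repeat-induced point mutation (RIP), the main source of sexual mutations. RIP precedes nuclear fusion, and your Oak Ridge parent, 4200, should not be expected to rescue it. Each spore is thus a mosaic of heavily mutated and nearly untouched DNA, however good the reads.

1. Divide each assembly into parental blocks using inherited polymorphisms, and assign each new variant to its block.
2. Count separately in duplicates, their 400 bp flanks and remaining sequence. Divide each count by the fraction of simulated mutations you recover there.
3. For each parent and class, divide by the genome equivalents inherited, roughly 24 here, then sum the classes.
4. Verify each parent's competence from its rid sequence and from clustered C-to-T or G-to-A changes in its repeats.

Quote the confirmed proficient rate, and list Mauriceville separately. Its deficiency rests on limited evidence and may be partial, which your blocks will help show. Add other proficient crosses before saying "typical", because strains vary widely.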